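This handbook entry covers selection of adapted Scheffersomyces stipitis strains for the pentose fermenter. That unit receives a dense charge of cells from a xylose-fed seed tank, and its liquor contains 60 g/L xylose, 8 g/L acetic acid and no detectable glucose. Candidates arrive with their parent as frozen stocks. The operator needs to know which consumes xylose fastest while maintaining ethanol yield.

1. Check the sugars that cells meet in production. When they consume glucose first, differences in switching to xylose can reorder strains, and both glucose-grown and xylose-grown inocula are needed. Here the seed is grown on xylose and the liquor lacks glucose, so the usual xylose preculture is sufficient.
2. Grow replicate cultures of the candidates and parent on 50 g/L xylose. Harvest at a matched stage with sugar remaining, so that starvation does not distort the comparison.
3. Wash and pitch at an optical density of 40–50 into 60 g/L xylose with 8 g/L acetic acid. Hold pH and aeration equal, because both affect uptake.
4. Divide the decrease in xylose concentration by elapsed time and mean biomass concentration. Use a shared interval from pitching that ends before any flask is depleted, since depletion understates a fast strain's rate.
5. Rank against the parent and check ethanol yield. Verify the leaders' specific and volumetric rates in plant liquor, where other inhibitors may limit growth.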